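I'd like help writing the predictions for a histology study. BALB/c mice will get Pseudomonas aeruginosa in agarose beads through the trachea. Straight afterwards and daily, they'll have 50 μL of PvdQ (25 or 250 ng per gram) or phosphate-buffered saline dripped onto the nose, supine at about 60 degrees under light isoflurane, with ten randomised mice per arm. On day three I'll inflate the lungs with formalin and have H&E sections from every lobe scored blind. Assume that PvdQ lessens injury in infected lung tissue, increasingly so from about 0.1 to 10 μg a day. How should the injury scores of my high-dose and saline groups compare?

Your high-dose group should have lower injury scores than the saline group. For a mouse of roughly 20 g, 250 ng per gram is about 5 μg a day, which is well up the range over which you assume protection increases.

That prediction depends on enzyme placed on the nose actually reaching the lungs. A few microlitres given to an awake mouse would largely stay in the nose or be swallowed, but 50 μL given to an anaesthetised, tilted mouse is readily aspirated and is a standard way to dose the lower airways. As a rough estimate, a quarter to a half or more will arrive, giving about 1 to 3 μg a day. Delivery would have to fall to around 2% to bring that down to the bottom of your effective range, which is implausible with this technique. Deposition will be somewhat patchy, as will the bead infection, but scoring every lobe helps to average that out.

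You could write: "On day three, mice receiving 250 ng/g PvdQ will have lower blinded lung injury scores than PBS controls, with less inflammatory infiltration, alveolar damage and consolidation. Mice receiving 25 ng/g will show a smaller reduction."

The low dose, about 0.5 μg before losses, sits near the bottom of the range and may be hard to distinguish from saline. Your assumption gives the direction of the high-dose effect, but not its size in score points.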